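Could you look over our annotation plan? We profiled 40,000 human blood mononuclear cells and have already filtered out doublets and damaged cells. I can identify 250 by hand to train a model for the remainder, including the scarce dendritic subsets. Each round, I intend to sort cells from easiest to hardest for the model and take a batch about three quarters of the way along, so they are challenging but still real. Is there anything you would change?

What stands out is that you have already removed doublets, yet are still avoiding the hardest cells. On filtered data, labeling around the 75th percentile of uncertainty can be expected to underperform even a random draw. Go to the very end of your sorted list. Your scarce subsets may be concentrated there, although that explanation is unproven.

Begin with roughly 20 cells, rotating through your expected types and choosing the unused cell with the greatest average marker expression each time. Fit a random forest to roughly 20 principal components. Score the unlabeled cells by H = −Σ p log₂ p, where p runs over the predicted type probabilities. Identify the top ten, refit, and continue to 250. If one looks like a T cell stuck to a monocyte, discard that cell and keep drawing from the top.

Watch that each dendritic subset turns up, because an unseen subset can be confidently mistaken for its neighbor. With an annotated reference, you can gauge the advantage over equally many random labels by held-out balanced accuracy across about ten splits.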